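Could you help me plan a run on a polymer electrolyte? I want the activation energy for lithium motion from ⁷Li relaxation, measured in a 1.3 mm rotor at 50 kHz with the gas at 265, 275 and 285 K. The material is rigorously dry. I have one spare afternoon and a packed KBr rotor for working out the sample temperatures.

Pack a sealed rotor of neat methanol as well. In this range, KBr's relaxation and shift can give temperatures about 10 K apart. T1 can also stretch the span by half while following your gas settings, which would lower your activation energy by about a third.

1. Run both standards at all three settings, at 50 kHz with your usual gas flows.
2. Measure the ⁷⁹Br T1 in seconds and solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶ for T in kelvin.
3. Convert the drift-corrected bromine shift in ppm with T = T_ref − (δ − δ_ref)/0.025, taking your reference at a known temperature under slow spinning.
4. Convert methanol's hydroxyl–methyl separation Δ, in ppm, with T = 409.0 − 36.54Δ − 21.85Δ², staying within 180–330 K.
5. Compare the readings, then the spans. Choose methanol if a KBr span agrees within 1–2 K, and report any outlier without averaging it in. If no pair agrees, quote the range of activation energies.

The mismatch is not seen everywhere, so let this afternoon test your setup. Neither standard captures radiofrequency heating in the electrolyte itself.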